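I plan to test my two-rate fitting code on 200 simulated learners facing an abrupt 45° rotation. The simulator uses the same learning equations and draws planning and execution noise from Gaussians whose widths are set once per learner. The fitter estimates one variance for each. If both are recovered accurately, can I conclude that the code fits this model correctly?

Best answer: Assuming constant variance is the sort of restriction that can corrupt other estimates, because they compensate when it is false. With people on your schedule it probably is false. Their fast planning noise appears to track the fast state's size, so constant fits inflate execution noise and shrink planning noise, and one examines residual lag-one autocovariance over time to identify the changing source.

Compensation needs a mismatch, though, and your simulator sets each width once. Constancy is true by construction, leaving nothing to absorb. Run the test as written and plot recovered against generating variances. Close agreement would support your conclusion that the code fits this model correctly.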